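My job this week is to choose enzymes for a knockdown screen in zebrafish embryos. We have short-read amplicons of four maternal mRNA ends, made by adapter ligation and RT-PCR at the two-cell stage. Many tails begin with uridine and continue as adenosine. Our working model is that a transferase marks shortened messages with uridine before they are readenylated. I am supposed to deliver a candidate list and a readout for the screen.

The usual route would be to rank uridylyltransferases by expression and score loss of amplicon uridine, but that assumes the embryos contain the pattern we sequenced. Ligation-PCR amplicons can put U at roughly half of first tail positions where other methods find a few percent. I could spend months chasing a feature of the assay, and stricter filtering of these reads cannot rule that out.

Before ordering reagents, I will get ribodepleted RNA-seq from two-cell embryos, prepared without adapter-anchored, gene-specific PCR. For each transcript, I will verify the junction against the genome and seek a few dozen spanning reads. In both datasets, I will calculate U count over tails reaching each position, retain the counts, and ask separately whether U occurs, how often, and where.

Junction uridine can be real. If its frequency and location agree, and single reads show U followed by A, the model deserves a screen with the confirmed feature as its readout. Scattered uridines alone would not justify it. Without agreement, I will label the pattern possibly technical and postpone choosing enzymes.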